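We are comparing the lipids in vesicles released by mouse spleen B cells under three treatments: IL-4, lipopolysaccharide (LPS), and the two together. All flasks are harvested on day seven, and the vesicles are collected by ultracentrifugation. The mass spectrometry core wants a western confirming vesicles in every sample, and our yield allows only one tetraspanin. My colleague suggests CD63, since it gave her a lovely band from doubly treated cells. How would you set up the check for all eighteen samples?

Use CD9 for all eighteen, because it is the one tetraspanin dependably seen under all three treatments. Your colleague happened to use the condition in which CD63 is strong. Expect it to be weak with LPS alone and unreliable with IL-4 alone. CD81 would cover both LPS groups but could also fail your IL-4 group. Either choice could make a treatment effect look like failed isolation.

1. Pilot the CD9 antibody on each treatment, as the evidence for this pattern is slim and comes from reporter mice that may overstate CD63 after activation.
2. Ultracentrifuge cell-free medium identically to reveal any CD9 from serum.
3. Load about 10 µg per sample without reducing agent, include lysate and the medium pellet, and confirm loading by Ponceau.
4. Split the membrane around 50 kDa, probing below for CD9 and above for calnexin.
5. Pass samples with CD9 clearly over the medium background and no visible calnexin. The lysate must be calnexin-positive, and any missing CD9 band calls for a known positive control before rejection.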